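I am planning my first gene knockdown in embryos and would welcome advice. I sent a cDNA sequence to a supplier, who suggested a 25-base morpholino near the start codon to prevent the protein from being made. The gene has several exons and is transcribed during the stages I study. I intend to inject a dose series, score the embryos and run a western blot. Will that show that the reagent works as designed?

A blot shows protein loss, which disrupted splicing can also produce. Add these steps.

1. Place the target on the genomic sequence and count consecutive matches beside any junction. A split target can cause intron retention with only around 12 bases paired, although how often is unknown. A target within an internal exon can cause skipping, start codon or not.

2. Most importantly, do RT-PCR at the dose you score, with primers in the exons bracketing that junction or exon. Retention gives the normal length plus the intron, and skipping gives the normal length minus the exon. Use an additional intronic primer for long introns.

3. Trust an upper band only if it is DNase-resistant, absent without reverse transcriptase and enriched over control-injected siblings. Sequence abnormal bands and check for premature stops.

4. Quantify properly spliced RNA against a reference transcript, since decay can hide the faulty form.

5. Confirm the phenotype with a non-overlapping morpholino, and test whether close paralogues still splice normally.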